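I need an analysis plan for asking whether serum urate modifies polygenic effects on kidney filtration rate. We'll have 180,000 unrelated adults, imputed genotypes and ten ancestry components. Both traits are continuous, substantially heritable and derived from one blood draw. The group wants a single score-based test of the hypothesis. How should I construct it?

Nothing here fixes which variable acts on which. When the outcome can leave its imprint on the exposure, anything I calculate from that exposure may just read the imprint back.

Kidneys clear urate, so filtration could scale a genetic effect, g, on urate levels. My interaction score would absorb g's variants, and score × measured urate would hold roughly g² × filtration. I'd see a positive coefficient and wrongly call urate the modifier. That's bias, so robust errors won't help.

I'll use urate's additive polygenic score in the product, as it lacks that imprint. After training on 80%, I'll confirm that it predicts urate in the other 20%. There I'll regress filtration on its additive score, measured urate, the interaction score, interaction score × urate score, and covariates. The group will also need a second test, with the traits swapped and both scans rerun. I'll correct for the pair, and favour one direction only if the other is nonsignificant despite reasonable power.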